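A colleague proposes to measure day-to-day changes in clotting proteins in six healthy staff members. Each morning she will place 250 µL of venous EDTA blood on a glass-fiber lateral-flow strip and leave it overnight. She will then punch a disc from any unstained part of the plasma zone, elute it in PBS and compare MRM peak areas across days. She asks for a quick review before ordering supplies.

The freely placed punch could create apparent daily changes. A disc within 5 mm of the red cells recovers nearly twice the protein of one from the 15 mm beyond. Replace it with a single 1.5 × 1.7 cm rectangle, always about 5 to 20 mm from the red boundary. Add a total protein assay too, and multiply every peak area by the all-strip average total divided by the individual strip's total. That brings well-measured proteins to about liquid-plasma precision, less than half their uncorrected variation. Keep the original areas for real shifts in total protein, and proceed with these two amendments.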